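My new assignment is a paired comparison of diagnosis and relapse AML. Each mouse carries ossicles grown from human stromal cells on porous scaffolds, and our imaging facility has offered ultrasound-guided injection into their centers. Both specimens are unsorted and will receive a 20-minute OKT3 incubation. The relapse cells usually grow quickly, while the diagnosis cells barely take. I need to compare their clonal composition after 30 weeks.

Accurate needle placement will not deal with the patient's T cells. OKT3 is our only defense against them, and it can fail when cells are deposited inside a niche, perhaps because coated cells escape clearance there.

That could distort my comparison. The relapse leukemia might outcompete surviving T cells, while the diagnosis group develops graft-versus-host disease and is euthanized before anything grows. Piloting only the relapse specimen could hide the risk.

I will therefore give both specimens intravenously, which should seed the ossicles about as well without irradiation. When the implants are 4–8 weeks old, each mouse will get 0.8 million cells, treated with 1 µg OKT3 per million for 20 minutes and left unwashed. Using guided injection would require physical T-cell depletion first.

Support for this choice is slim, and other groups have had mixed results. I will check it on our scaffolds with the diagnosis specimen, tracking weight and monthly blood CD3. At harvest, I will sort blasts from individual ossicles and compare variant allele frequencies with the input and across replicate mice.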